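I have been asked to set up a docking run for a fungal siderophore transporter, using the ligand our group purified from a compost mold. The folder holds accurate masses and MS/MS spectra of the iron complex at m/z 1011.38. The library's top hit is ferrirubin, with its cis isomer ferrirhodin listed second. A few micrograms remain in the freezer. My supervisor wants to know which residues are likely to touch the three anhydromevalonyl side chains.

Those contacts depend on which geometry I build, and the library ranking cannot settle that, because the two iron complexes fragment much alike. I need a spectrum of the free ligand before I dock anything.

I will heat an aqueous portion with excess 8-hydroxyquinoline at 60 °C for 30 minutes, extract five times with chloroform, and desalt the water layer on C18. Then I will isolate [M+H]⁺ at 958.47 in the ion trap and fragment it at around 35% normalized collision energy, plus settings on either side.

If hydroxyornithine drops out while all three acyl groups stay on (130.074 Da, giving a strong 828.399), with 716.35 alongside, I build trans. If I mostly see acyl groups leaving in steps of 112.052 Da (846.42, 734.37, 622.32), I build cis. A faint 828 could just be the cis form losing acyl plus water (130.063 Da), so I want resolving power near 100,000.

The rule rests on few compounds. I will label the ligand as assigned by MS/MS, and order standards if the pattern falls in between.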